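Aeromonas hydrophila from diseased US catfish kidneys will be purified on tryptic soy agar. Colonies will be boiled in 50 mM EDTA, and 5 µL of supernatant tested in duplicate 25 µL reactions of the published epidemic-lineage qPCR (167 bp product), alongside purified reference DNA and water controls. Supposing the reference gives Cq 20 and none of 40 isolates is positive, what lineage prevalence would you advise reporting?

Let's imagine that some of these isolates really belong to the epidemic lineage, and work out how we could miss every one. The reference at Cq 20 tells us that the primers, enzyme and cycling work. Clean water wells tell us that contamination isn't evident. Neither control contains the boiling solution, so we need to look at what arrives with the colony DNA.

We put 5 µL of 50 mM EDTA into 25 µL, which gives 10 mM in the reaction. A typical qPCR mix contains roughly 3 to 5 mM magnesium, and EDTA binds it tightly, one for one. We therefore have about two to three times enough chelator to remove the polymerase's essential cofactor. Metals from a colony would occupy very little of it, and boiling won't destroy it. We should expect complete failure in every isolate well, while the purified reference amplifies normally.

Could poor lysis also hide positives? That is much less likely. Aeromonas is Gram-negative and releases DNA readily on boiling, a colony supplies millions of genomes, and a 167 bp target tolerates fragmentation. Even inefficient release would leave us plenty.

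So we should report no prevalence from this run, neither zero nor an upper confidence limit. The 40 results are invalid, and we would expect the same outcome if every isolate were the epidemic lineage. We can confirm the inhibition by spiking reference DNA into a reaction containing 5 µL of lysate. Then we should boil fresh colonies in water or low-EDTA Tris, purify the existing lysates, or dilute them 1:100, which leaves 0.1 mM EDTA in the reaction. We retest with an internal amplification control or a general bacterial target for each extract, and take a known epidemic-lineage colony through the whole preparation. Only then can we calculate prevalence among these isolates.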